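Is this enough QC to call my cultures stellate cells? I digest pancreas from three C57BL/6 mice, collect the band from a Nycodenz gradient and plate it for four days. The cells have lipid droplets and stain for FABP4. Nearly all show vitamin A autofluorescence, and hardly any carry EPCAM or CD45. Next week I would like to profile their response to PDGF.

Measure mesothelial cells before you profile anything. They come from the pancreatic surface and can make up roughly a third of a preparation that passes all your checks. Evidence for that fraction is thin, so count your own. On day four, co-stain for GPM6A (mesothelium) and SCA1 (fibroblasts), scoring both against all nuclei, and run qPCR for mesothelial Msln and Upk1b alongside fibroblast Dpt. If mesothelium exceeds about 5%, a provisional limit, sort retinoid-positive, F4/80-negative, SCA1-positive cells. Then retest: Msln and Upk1b should drop sharply while Dpt remains.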